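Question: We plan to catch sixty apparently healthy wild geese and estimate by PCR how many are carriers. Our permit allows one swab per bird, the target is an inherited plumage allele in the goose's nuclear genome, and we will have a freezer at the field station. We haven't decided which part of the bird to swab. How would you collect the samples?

Best answer: You will be letting one patch of tissue speak for a whole animal. That goes wrong when the target is present in some places and missing from others, because a true carrier can then give an empty swab. It happens with Mycoplasma in healthy wild geese, which is found mainly in the cloaca, so that throat swabs miss most carriers.

Your target, however, is inherited. The cells lining the mouth hold the same allele as those lining the cloaca, so there is no unoccupied site to pick by mistake.

Take an ordinary mouth swab. Rotate it against the lining to collect cells, put it in a labelled tube of DNA preservative, and freeze it at the station. Genotype as usual, and report carriers out of birds successfully typed. You need no second site.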